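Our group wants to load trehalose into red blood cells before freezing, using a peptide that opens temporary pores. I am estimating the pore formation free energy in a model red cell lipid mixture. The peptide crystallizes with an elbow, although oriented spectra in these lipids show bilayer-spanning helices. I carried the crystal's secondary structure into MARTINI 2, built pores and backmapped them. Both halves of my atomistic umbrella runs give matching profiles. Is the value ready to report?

Reporting now could overstate the pore's cost by tens of kJ/mol. An elbow assigned as a turn becomes a coarse-grained hinge, allowing doubled-over peptides that may take microseconds to extend. Both halves of your runs would inherit those shapes and agree anyway.

Repeat the preparation from surface-bound peptides with all residues set to helix, then backmap and resample without secondary structure restraints. The benefit varies between labs and may not extend to your mixture. Check by comparing the numbers of U-shaped and spanning peptides, and present the original value separately as a sensitivity test.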